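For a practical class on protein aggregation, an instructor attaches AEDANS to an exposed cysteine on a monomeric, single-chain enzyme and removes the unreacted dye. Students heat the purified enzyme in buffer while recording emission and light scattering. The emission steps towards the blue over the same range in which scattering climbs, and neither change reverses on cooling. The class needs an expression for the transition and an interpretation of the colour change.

AEDANS emits at longer wavelengths when mobile water relaxes around its excited state. Shielding by protein reduces that relaxation and moves the emission to the blue.

Inferring burial in aggregates becomes unsafe when a labelled subunit can leave a complex, because the free subunit may itself be bluer. This enzyme is one chain with no partner, so that route is absent. The ordinary reading applies: the dye becomes shielded as the enzyme denatures and aggregates, in agreement with the scattering.

If a fraction P has converted, the intensity at a chosen wavelength is I = (1 − P)N + PA, where N and A are the native and aggregated signals. Hence P = (I − N)/(A − N). Use the intensity at 450 nm, and estimate N and A by extending the baselines from either side of the step.

Fit the empirical curve P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain the midpoint T0.5 and width d. Report an apparent denaturation and aggregation temperature together with the heating rate, because the change is irreversible.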